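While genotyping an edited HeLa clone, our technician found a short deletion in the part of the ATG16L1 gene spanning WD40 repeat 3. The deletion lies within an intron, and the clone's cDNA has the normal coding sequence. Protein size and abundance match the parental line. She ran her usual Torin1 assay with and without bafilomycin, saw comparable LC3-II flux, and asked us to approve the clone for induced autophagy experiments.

The deletion is intronic and the message is correctly spliced, so all seven repeats are present. Had a repeat been lost, we would expect almost no lipidation and possibly no FIP200 binding, despite its site surviving. That is worse than losing the whole domain, which can itself slow induction and lower basal degradation while passing a late Torin1 test. Those effects vary between labs and need confirming in any true deletion line. This clone makes normal ATG16L1, so her usual subtraction, normalized LC3-II with bafilomycin minus without, is sufficient. We approve it.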